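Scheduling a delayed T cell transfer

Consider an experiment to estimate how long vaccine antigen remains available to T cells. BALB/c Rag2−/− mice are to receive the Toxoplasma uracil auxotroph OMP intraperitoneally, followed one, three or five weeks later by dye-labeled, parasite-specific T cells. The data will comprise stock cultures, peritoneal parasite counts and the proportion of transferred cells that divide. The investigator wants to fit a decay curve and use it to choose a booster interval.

A parasite that needs uracil in culture can still increase in number inside a mouse. In Rag1−/− mice on the C57BL/6 background, 10^6 intraperitoneal OMP tachyzoites kill in two to three weeks, and free peritoneal parasites rise roughly tenfold by day 12 with their uracil requirement intact. Host uracil is the likely source of support.

A decay curve assumes that the antigen supply is not being renewed. If the parasites multiply, T cell division reports a continuing infection, and the booster interval derived from it will be wrong. The later recipients may also die before transfer. Rag2−/− mice share the lack of mature B and T cells, so the regimen lethal to Rag1−/− mice is a poor starting point. Select a lower dose or another strain, and establish its behavior on this background as follows.

1. Inject about four BALB/c Rag2−/− mice and four wild-type BALB/c controls with the candidate dose by the intended route. Give no T cells, since the longest wait before transfer is the condition that must be tolerated.

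2. Observe them daily under predefined humane endpoints. Continue beyond day 21 to the date of the last planned harvest.

3. Include an additional group for peritoneal parasite counts on day 12. This group is essential here, because the calculation depends on non-replication as well as survival. Count parasites in any mouse that sickens, too.

4. Wash the recovered parasites and culture them on fibroblasts for three days with and without 300 µM uracil.

Growth without uracil means that the stock must be replaced. Rising counts, or illness even at low counts, with parasites that remain auxotrophic mean that the strain or dose must change and the pilot be repeated. If the animals remain well and the counts do not rise, begin the transfer series with that regimen and fit the curve.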